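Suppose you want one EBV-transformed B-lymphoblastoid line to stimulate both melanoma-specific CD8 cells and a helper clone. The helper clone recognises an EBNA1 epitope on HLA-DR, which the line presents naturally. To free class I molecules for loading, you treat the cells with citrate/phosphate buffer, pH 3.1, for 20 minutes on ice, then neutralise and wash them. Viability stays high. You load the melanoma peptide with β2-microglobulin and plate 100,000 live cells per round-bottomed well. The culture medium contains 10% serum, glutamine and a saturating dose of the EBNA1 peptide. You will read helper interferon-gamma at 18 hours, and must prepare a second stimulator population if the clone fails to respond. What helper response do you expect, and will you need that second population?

The helper clone needs HLA-DR carrying its epitope on a reasonably healthy cell, so we should ask whether your treatment takes that away for long enough to matter.

Acid stripping works because class I molecules readily lose their peptide and β2-microglobulin near pH 3. Class II molecules normally load in acidic compartments and are considerably more tolerant. However, the familiar rule that stripping spares class II comes from exposures of a minute or two, and yours lasts twenty. Even on ice, some DR could lose peptide or be damaged, and high viability would not reveal that. If you depended on the sparse, naturally processed EBNA1 complexes, I would be uneasy.

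But look at what is in the well. The medium contains a saturating dose of the EBNA1 peptide throughout the assay. Any functional DR that is empty or exchanges its cargo can load it directly, without antigen processing. The cells are also alive and unfixed, with serum and glutamine, so they should deliver fresh DR to the surface within hours. A clone needs only a small fraction of those molecules occupied, and eighteen hours leaves room for both recovery and interferon-gamma secretion.

Could anything else prevent the response? Residual acid should be gone after neutralising and washing. Adhesion or costimulatory proteins may suffer, but they can be replaced, and an established clone needs little costimulation. The melanoma peptide is unlikely to outcompete a saturating DR ligand. Serum proteases may shorten the peptide's life, but loading begins immediately, and 100,000 stimulators in a round-bottomed well provide ample contact.

I expect a clear helper response, probably close to that obtained with untreated cells given the same peptide, and I would not prepare a second population. Include a few wells of the clone in peptide medium without stimulators, since activated human T cells carry DR and can present to one another. I am quite confident of a response, though it will not show that natural EBNA1 presentation survived the acid.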